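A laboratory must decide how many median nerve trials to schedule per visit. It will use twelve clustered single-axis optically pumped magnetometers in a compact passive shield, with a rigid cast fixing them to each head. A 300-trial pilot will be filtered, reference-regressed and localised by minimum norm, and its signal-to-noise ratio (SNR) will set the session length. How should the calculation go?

Sensor slippage is the usual objection to long sessions, but the casts take care of that. More consequential is that the budget rests on data from which a major part of the background may never have been removed. Analysts tend to spare noise that resembles their signal, and then pay for it in repetitions.

Here that noise is the nearly uniform field left after regression. Since SNR grows roughly as the square root of trial count, a pilot with half the attainable SNR would call for four times the necessary trials.

Settle the pipeline first. Although first-order homogeneous field correction can cost half the sensor amplitude, it can also raise SNR and make localisation more credible. Apply it after bad-channel removal and regression, project the lead field identically, and reduce the rank by three. Compare corrected and uncorrected versions of the same pilot trials, keeping the correction if SNR improves across participants with a maximum near the central sulcus. Then estimate SNR on trials held back from that choice, and multiply their number by (target SNR / estimated SNR)².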